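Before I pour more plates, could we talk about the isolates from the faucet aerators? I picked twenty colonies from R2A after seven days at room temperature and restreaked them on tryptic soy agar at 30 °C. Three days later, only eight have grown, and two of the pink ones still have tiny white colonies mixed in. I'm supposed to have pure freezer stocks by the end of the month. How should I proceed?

Pour R2A and go back to room temperature. Many tap water bacteria grow poorly on rich agar, and three days is short for colonies that originally had seven. The warmer incubation may also have hindered some.

- Restreak the missing twelve from the original plates now, and allow 7 to 10 days. Keep the TSA plates at room temperature as a fallback, and move the eight growers onto R2A too.
- For the two mixed cultures, vortex a pink colony in sterile buffer and streak or plate dilutions. Pink water isolates are often Methylobacterium or relatives, which clump and carry companions. Pick under a dissecting microscope, and try 0.01% Tween 80 in the buffer if the white colonies persist.
- Call an isolate pure after two successive single colony streaks look uniform, holding the plates an extra week for slow contaminants.
- Scrape fresh growth into R2A broth with 15 to 20% glycerol, making a dense suspension, and freeze duplicate vials at −80 °C. This saves waiting for liquid cultures. Streak from one vial to check recovery and purity.

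Two rounds will take two to three weeks, so pour about 60 plates and bag them against drying. Freeze a provisional stock of everything as soon as it grows, even the mixtures, so nothing is lost if a few miss the deadline.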